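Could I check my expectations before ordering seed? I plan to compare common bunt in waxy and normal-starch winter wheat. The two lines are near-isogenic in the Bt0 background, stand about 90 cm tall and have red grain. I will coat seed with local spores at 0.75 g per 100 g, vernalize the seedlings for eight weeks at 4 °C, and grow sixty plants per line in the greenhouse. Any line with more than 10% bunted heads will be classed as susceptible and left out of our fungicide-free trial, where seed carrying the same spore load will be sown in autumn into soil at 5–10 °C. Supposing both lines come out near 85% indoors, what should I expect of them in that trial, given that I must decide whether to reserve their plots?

My first thought is that both lines will be badly bunted outdoors too, but a greenhouse can exaggerate susceptibility, so I want to see whether anything between the coated seed and the head would spare them in the field.

Could the indoor dose be overwhelming plants that would withstand the trial's inoculum? The load is the same, and the spores are local. Some may rub off during drilling, but 0.75 g per 100 g is a heavy coating, and plenty should remain in the crease and brush.

Could the seedlings outgrow the fungus? It has to enter the coleoptile before emergence and then reach the growing point, so warm soil can allow a susceptible wheat to escape. Eight weeks at 4 °C may well help it indoors. However, your field soil will be at 5–10 °C, which is just the range that favours infection. Very dry or waterlogged soil might lower incidence, but I wouldn't plan around that.

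Might resistance appear only outdoors? Some bunt resistance does depend on the environment, but Bt0 indicates no known resistance genes, and I see no reason for the waxy alleles to supply any. They change starch composition, and any effect on seedling vigour is unlikely to close so large a gap. Height and grain colour are shared, so neither separates the lines.

Could winter remove the infected plants? Bunt can weaken seedlings, so selective winterkill might reduce the proportion of bunted heads, but it would leave you with a thinner stand that is probably still heavily diseased. Nor can sampling explain the result: sixty plants could blur a small difference between lines, but could not plausibly turn 10% into 85%.

So I would expect both lines to be clearly susceptible in that trial, with bunted heads far above 10% and quite possibly in the majority. I am very confident of the classification, though less sure of the exact percentage, which may be lower than indoors. If both come out near 85%, apply your rule and don't reserve their plots.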